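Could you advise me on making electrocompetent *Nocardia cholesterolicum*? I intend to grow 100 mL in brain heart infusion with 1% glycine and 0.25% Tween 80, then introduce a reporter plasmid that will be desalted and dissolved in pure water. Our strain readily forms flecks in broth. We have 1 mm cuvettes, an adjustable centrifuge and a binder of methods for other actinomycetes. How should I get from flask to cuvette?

Arcing from salty DNA is the usual fear, but desalting your plasmid takes care of that.

What catches my eye is that you'll be choosing among other organisms' methods for cells that already like to stick together. A step that is harmless in one species can drive another into aggregates. When a treatment has to reach each cell, aggregation probably leaves many of them sheltered or unevenly treated.

Your binder will almost certainly tell you to keep everything ice-cold. In *N. cholesterolicum*, that can cause heavy clumping and very few transformants, probably because buried cells miss the DNA and receive an irregular pulse. You might then discard a perfectly good reporter. Washing at room temperature tends to give less clumping and considerably more transformants, though this rests on experience with a single strain.

So harvest at an OD600 of about 1.2, without icing the flask, at 2,400 × g for 10 minutes at 15 °C. Wash three times in room-temperature deionized water and once in room-temperature 10% glycerol, with the same speed and time for each spin. About 50 mL per wash is reasonable. Examine every resuspension, and take lumps that won't disperse as a warning. Finally, resuspend in 0.75 mL of 10% glycerol, put the cells on ice only then, and pulse them straight away.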